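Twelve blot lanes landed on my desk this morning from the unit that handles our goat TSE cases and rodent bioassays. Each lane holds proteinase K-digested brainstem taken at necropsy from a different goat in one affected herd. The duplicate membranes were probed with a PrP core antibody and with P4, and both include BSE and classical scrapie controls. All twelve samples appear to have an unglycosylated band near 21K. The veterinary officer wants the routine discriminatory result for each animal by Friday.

Most people would first line up the unglycosylated bands with the controls and read 21K as classical scrapie. Before doing that, I should recall when that reading fails.

It fails after transmission to rodents, because the recipient helps determine the pattern. Goat BSE can give 21K in some ovine ARQ mice and bank voles, and scrapie can give 19K in transgenic mice. Even lines sharing a PrP sequence can disagree. With such brains, I would type each separately and ask whether transmission was less efficient in ovine VRQ mice than in both ARQ and bovine PrP mice.

These lanes, however, contain the goats' own brainstem. No rodent stands between the case and the blot, so there is no recipient effect to untangle. The routine discriminatory test was designed for this material, and I can read it as usual.

1. I will confirm that digestion was complete and that the bands are clear and unsaturated.
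2. I will check that the BSE control runs near 19K and the scrapie control near 21K. If they do not separate, I will repeat the gel.
3. I will compare each goat's unglycosylated band with the controls on the same core antibody membrane.
4. I will compare the P4 signal with the core signal. Classical scrapie retains the P4 epitope after digestion, while BSE largely loses it.
5. I will check glycosylation as supporting evidence, expecting a strongly dominant diglycosylated band in the BSE control.
6. I will report classical scrapie for each goat with a 21K band, retained P4 binding and a compatible glycoform pattern. Weak samples will be repeated, and any low, doubled or discordant bands will be referred for further typing.

If the controls and antibody comparison bear out my first look, Friday's report will say classical scrapie for all twelve. Nothing here calls for a mouse bioassay.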